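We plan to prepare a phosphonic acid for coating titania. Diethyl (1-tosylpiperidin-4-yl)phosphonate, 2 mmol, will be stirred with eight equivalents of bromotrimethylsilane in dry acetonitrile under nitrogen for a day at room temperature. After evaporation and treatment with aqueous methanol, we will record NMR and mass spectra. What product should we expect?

The cleaved ethyl groups will spend hours in the flask with a nitrogen compound, as ethyl bromide. Reactive leftovers can convert a product into something similar but unwanted, provided that it offers them a site to attack. An N-Boc piperidine does, because this reagent removes Boc, and the liberated amine can be ethylated even without heat or base.

Your nitrogen, however, carries a tosyl group. That sulfonamide survives these conditions and is not nucleophilic enough to react with ethyl bromide, so expect the N-tosyl phosphonic acid. Go ahead with bromotrimethylsilane alone. Confirm that both esters are cleaved, evaporate, and stir in aqueous methanol for an hour to release the acid.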